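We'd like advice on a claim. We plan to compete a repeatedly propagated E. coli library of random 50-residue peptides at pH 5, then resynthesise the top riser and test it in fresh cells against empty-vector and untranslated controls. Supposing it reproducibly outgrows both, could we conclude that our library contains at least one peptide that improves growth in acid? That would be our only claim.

You could. A collection that has been copied many times does invite a question about relatedness, because one founder can yield many near-identical entries. In peptide competitions, counting those as independent skews hit rates, narrows intervals and can dominate regressions.

That harm arises only when a conclusion depends on how many independent sequences there are. Yours needs a single example, tested by itself. The winner may well have a hundred close relatives, or be a mutant itself, but it would still be in your library and still improve growth.

Go ahead without clustering. Take the top riser, rebuild it, and compare it with both controls in independent cultures. Report its growth advantage, with an interval from those cultures, as evidence that this peptide helps at pH 5.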